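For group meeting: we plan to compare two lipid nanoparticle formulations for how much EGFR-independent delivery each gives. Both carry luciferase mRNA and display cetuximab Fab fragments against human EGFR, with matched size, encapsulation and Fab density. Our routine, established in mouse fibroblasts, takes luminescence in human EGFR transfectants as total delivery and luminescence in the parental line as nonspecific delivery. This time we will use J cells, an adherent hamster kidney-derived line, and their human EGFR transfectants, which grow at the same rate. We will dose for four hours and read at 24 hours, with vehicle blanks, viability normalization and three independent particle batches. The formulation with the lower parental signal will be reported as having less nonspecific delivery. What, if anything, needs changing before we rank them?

The ranking depends on the parental signal meaning delivery without EGFR, so let's see what else could feed into it. The lipids could be toxic, but you normalize for viability. Vehicle blanks cover background, and matched size and encapsulation across three batches cover preparation differences. The lipids may also adsorb serum proteins and enter through lipoprotein receptors, but that's part of the EGFR-independent delivery you want to measure. Likewise, luciferase reflects endosomal escape as well as uptake, which is appropriate for functional delivery.

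Then there's the Fab. It has no Fc, so Fc receptors aren't a concern, but it will bind any EGFR that presents its epitope. Your routine works in mouse fibroblasts because cetuximab doesn't recognize mouse EGFR. Does that carry over to hamster? The parental J cells lack human EGFR, but a kidney-derived adherent line may well express its own. Recognition turns on a handful of contact residues, so being another rodent doesn't settle it. Nothing you've described establishes either that these cells lack the receptor or that cetuximab ignores it, and even weak binding could matter with many Fabs on each particle.

Would matched Fab density make that contribution cancel? Not reliably. The formulations could differ in how well they expose the Fab, or in how efficiently they escape endosomes after receptor uptake. The one that's better at targeted delivery could then give the higher parental signal, and you'd call it less specific. A much brighter signal in the transfectants wouldn't exclude this, since they could simply have more receptor. So this could actually reverse your ranking.

Competition would test it directly without altering the particles. Excess free cetuximab Fab should occupy any hamster receptor that they can bind. If the parental signal stays put while the transfectant signal falls, your usual interpretation holds. If the parental signal falls too, it included receptor-mediated delivery.

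Before ranking, then, run both formulations on both lines with a large excess of free cetuximab Fab, added beforehand and kept through the four-hour dose, alongside the same concentration of an irrelevant Fab. Rank on the parental signal that remains under cetuximab blockade, which will simply match your planned readout if the hamster receptor plays no part.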